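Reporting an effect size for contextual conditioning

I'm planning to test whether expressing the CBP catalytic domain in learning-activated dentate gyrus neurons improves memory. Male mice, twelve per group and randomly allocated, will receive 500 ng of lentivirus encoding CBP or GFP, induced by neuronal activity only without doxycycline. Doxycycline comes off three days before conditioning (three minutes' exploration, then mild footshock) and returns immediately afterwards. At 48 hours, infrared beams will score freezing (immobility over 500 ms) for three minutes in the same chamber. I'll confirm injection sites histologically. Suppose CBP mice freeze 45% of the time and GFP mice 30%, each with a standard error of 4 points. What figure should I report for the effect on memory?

Beam scoring counts any stillness as freezing, so a less mobile mouse could appear to remember better. Here, though, expression is confined to a sparse set of activated dentate neurons, and both groups share the surgery and doxycycline schedule. Mice exploring a new chamber usually freeze very little, so a baseline shift approaching 15 points is unlikely, and it would be obvious in your three pre-shock minutes.

Report an increase in contextual freezing of 15 percentage points (45% versus 30%), with a 95% confidence interval of about 3 to 27 points. The standard error of the difference is 5.7 points, giving t(22) ≈ 2.65, P ≈ 0.015 and Cohen's d ≈ 1.1.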